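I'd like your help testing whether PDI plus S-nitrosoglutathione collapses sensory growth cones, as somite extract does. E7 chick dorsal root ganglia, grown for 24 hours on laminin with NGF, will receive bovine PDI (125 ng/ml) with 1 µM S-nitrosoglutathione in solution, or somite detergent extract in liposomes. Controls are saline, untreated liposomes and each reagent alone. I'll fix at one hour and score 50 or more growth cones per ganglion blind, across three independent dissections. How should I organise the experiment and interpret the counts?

If PDI plus S-nitrosoglutathione raises collapse well above saline and both single reagents, the natural reading is that the two act together to collapse growth cones. Somite extract, compared with untreated liposomes, shows that the cultures can respond and provides your benchmark.

Run all six conditions in every dissection, randomly assigning about three or four ganglia to each in separate wells. Prepare the S-nitrosoglutathione fresh, protect it from light, and add equal, prewarmed volumes gently. At one hour, fix with warm paraformaldehyde containing sucrose. Define collapse beforehand, for example as no lamellipodium and at most two filopodia, and score isolated axon tips using a fixed sampling rule.

Calculate the percentage collapsed per ganglion, then average within each dissection, so that you have three independent replicates. Fifty growth cones give a sampling error of roughly six or seven percentage points per ganglion, which is adequate for seeing a rise from, say, 20% to 60%. Plot each dissection and compare treatments with dissection as a blocking factor.

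The main thing that could undo this reading is that nitric oxide donors can collapse growth cones themselves. For that to explain the result, however, 1 µM S-nitrosoglutathione alone would have to produce about as much collapse as the mixture, and you measure that directly. The same holds for PDI alone. Delivering the extract in liposomes does not confuse matters either, since each treatment has its own vehicle control.

The design therefore supports the straightforward interpretation. If extract works and the mixture does not, the mixture has no detectable effect at this dose and time. If neither works, troubleshoot the assay. If both raise collapse in all three dissections while the controls stay near baseline, you can conclude that PDI plus S-nitrosoglutathione collapses sensory growth cones, as somite extract does.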